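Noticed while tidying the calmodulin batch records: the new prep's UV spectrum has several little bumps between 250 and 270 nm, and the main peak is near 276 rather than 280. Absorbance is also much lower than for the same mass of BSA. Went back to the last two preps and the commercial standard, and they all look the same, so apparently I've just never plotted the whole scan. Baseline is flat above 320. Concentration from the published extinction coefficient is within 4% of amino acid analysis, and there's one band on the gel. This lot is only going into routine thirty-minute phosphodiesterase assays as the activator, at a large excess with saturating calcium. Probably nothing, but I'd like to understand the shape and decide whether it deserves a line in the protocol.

That is the normal spectrum of calmodulin, and your prep is fine to use.

Vertebrate calmodulin has no tryptophan, two tyrosines and eight phenylalanines. The tyrosines give the peak at 276 nm, while the bumps near 253, 259, 265 and 269 nm are phenylalanine fine structure, which stronger absorbers hide in most proteins. The same composition explains the low absorbance, about 0.18 at 1 mg/mL in a 1 cm cell, against 0.67 for BSA.

It deserves a line, mainly because an instrument's default protein setting would underestimate the concentration more than fivefold. I'd write: "Expect a maximum near 276 nm and fine structure at 250 to 270 nm. Quantify using the calmodulin extinction coefficient, about 3,000 per molar per cm at 276 nm." File this scan alongside as the reference.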